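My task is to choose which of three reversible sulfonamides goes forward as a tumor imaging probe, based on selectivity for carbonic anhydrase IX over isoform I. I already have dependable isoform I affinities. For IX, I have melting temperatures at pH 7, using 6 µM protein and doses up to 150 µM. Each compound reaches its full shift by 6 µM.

Shifts that finish at one equivalent can come from picomolar binding, possibly with sluggish release, whereas equilibrium predicts continued increases. Fitting everything would understate IX affinity and distort my selectivity ratios. I'll confirm active protein, then tie each depletion fit to just the unliganded Tm and first saturated dose. That fix is only lightly tested, so I'll remeasure with binding weakened at pH 5. Intrinsic constants, Kd/[(1 + 10^(pKa,sulfonamide − pH))(1 + 10^(pH − pKa,zinc-water))], must agree within roughly twofold before I rank candidates using their observed pH 7 affinities.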